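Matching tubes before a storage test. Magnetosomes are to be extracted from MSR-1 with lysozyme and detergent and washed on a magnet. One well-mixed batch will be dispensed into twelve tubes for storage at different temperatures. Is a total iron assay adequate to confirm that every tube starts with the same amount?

Yes. Whole cells left by enzymatic lysis matter when iron is used to rank different preparations, because unreleased material can be credited as yield. These tubes all come from a single mixed batch, so any such contribution is the same in each and cannot upset the match.

Keep the stock suspended while dispensing. Remove an equal sample from each freshly mixed tube, digest it in acid, and assay the iron. If the values agree within the assay's normal precision, start the storage test.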